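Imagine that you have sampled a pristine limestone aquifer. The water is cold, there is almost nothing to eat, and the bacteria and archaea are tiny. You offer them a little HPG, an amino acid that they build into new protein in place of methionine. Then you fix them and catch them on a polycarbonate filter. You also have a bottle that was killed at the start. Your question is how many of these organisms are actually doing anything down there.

You will only count a cell if it outshines its surroundings, and these cells barely glow. So you need an efficient reaction and a dark field.

For the reaction, choose fluorescent picolyl azide, which holds the copper catalyst close to where it is needed. With plain azide, expect something like half the positives. Use 5–10 µM in fresh copper click mix for half an hour, in the dark at room temperature, then wash three times and dry.

For the dark field, resist the CARD-FISH habit of starting with agarose. That makes the background about twice as bright. Click first, and embed later if you need probes. Then get the cells off the membrane: place it face down on a slide coated with 3% gelatine, let it dry and pull it away. Background falls to around a third.

Now count DAPI cells that also carry the label, holding exposure constant and keeping killed-cell positives below 2%. Those rough factors come from sparse seawater work, so check your own groundwater by comparing split filters and counting cells before and after transfer.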